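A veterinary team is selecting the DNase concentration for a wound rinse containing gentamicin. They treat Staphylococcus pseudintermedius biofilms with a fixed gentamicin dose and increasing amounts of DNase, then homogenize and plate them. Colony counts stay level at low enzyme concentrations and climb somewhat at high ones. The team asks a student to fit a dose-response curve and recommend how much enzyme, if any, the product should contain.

Question 1. Why should the student hesitate to pick the concentration with the fewest colonies?

Answer. Each colony comes from a particle that may hold one living cell or many. Higher DNase doses may separate aggregates that homogenization misses. Halving the viable cells per particle doubles the count, so the curve could climb even while survival falls.

Question 2. What must be measured before fitting?

Answer. Test vehicle and every DNase dose without gentamicin, counting fluids and rinses in all groups. A rise with enzyme alone suggests dispersal. Most importantly, view the homogenates microscopically. If aggregate sizes vary, wash off the gentamicin and give half of each sample a short final digestion, until counts stop increasing and sizes agree. This procedure is not established for every system, so check that it leaves a dispersed culture unharmed.

Question 3. How should the concentration then be chosen?

Answer. Fit the curve to total counts from equally dispersed samples, and choose the lowest dose giving close to the greatest reduction. If that curve is flat, DNase adds no detectable killing. The original curve cannot settle the matter either way.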